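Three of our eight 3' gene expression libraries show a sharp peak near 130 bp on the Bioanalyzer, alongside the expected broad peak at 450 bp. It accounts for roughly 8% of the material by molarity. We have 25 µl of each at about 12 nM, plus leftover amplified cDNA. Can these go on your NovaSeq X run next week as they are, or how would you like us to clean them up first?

Please clean up those three first; the other five can go as they are. The 130 bp peak is almost certainly adapter dimer, which clusters preferentially on patterned flow cells, so 8% can take a much larger share of your reads. One bead cleanup should get you there in time for next week.

1. Bring each library to 50 µl with Buffer EB.
2. Add 40 µl of well-resuspended SPRIselect (0.8x), mix and leave for five minutes.
3. Separate on the magnet and remove the supernatant, saving it until you've confirmed recovery.
4. Wash twice with 200 µl of fresh 80% ethanol, then dry for about a minute without letting the beads crack.
5. Elute in 20 µl of EB for two minutes.
6. Rerun the Bioanalyzer and requantify, ideally by qPCR, since the old concentration included dimer.

Expect roughly 8 to 11 nM, which is normally plenty. Aim for dimer below 0.5% by molarity, and repeat the 0.8x cleanup if a distinct peak remains. Avoid going much lower in bead ratio, as you'll start losing real library.

You'd only need the leftover cDNA if recovery is poor or the dimer survives both rounds, in which case remake those libraries, taking care over the post-ligation cleanup. Send all eight unpooled, with the new traces, concentrations and index assignments.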